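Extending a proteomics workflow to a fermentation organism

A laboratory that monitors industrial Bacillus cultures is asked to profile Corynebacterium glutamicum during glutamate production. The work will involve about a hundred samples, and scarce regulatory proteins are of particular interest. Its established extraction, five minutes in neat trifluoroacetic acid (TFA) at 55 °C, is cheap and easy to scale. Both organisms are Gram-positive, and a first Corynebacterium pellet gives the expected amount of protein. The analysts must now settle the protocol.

A lysis method is validated by the peptides it yields from the organism of interest. Gram staining is an unreliable guide: brief TFA treatment rivals bead-beating in Bacillus but can lose well over half the identifications in Staphylococcus aureus. Protein yield and killing may look normal despite such a loss. The cause is unproven, and its extent among other species is uncertain.

Before collecting the series, the analysts should prepare one culture in triplicate by each method. For the mechanical reference, about 2 OD units are heated in 500 µL of 2% SDS at 95 °C for 10 minutes. They are then beaten with 0.1 mm silica at 6.5 m/s for three 45-second periods, separated by 90-second pauses. The cleared lysate undergoes SP3 cleanup, reduction, alkylation and tryptic digestion.

Peptide loads and acquisition settings must match, and match-between-runs must be disabled because transferred identifications disguise losses. The criteria are fully cleaved peptide counts, quantitative precision and coverage:

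Coverage = proteins with at least two peptides ÷ protein-coding genes.

Although 35–55% is common in single runs, the paired result decides. TFA is chosen if its depth is comparable.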